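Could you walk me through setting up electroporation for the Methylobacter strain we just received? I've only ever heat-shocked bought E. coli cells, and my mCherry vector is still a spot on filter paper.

Recover the plasmid first. Soak the cut-out spot in 50 µL of TE for 30 minutes, heat-shock 2 to 5 µL into your usual E. coli, then miniprep, elute in water and verify it. Check that it has a broad-host-range origin such as IncP, because pUC alone won't replicate in Methylobacter.

Meanwhile, grow the strain in the supplier's medium at its recommended temperature, under about 20% methane in air (keep away from flames). Store a backup and find the lowest antibiotic concentration that prevents growth, trying 10 to 50 µg/mL for kanamycin.

Conditions vary by strain, so treat these as starting points. Spin down 50 mL of mid-log culture at 5,000 g for 10 minutes, wash three times in ice-cold sterile water, and resuspend in 200 µL. Mix 50 µL with about 500 ng of plasmid in under 3 µL. Pulse in a chilled, dry 1 mm cuvette at 1.5 kV, 25 µF and 200 Ω. Expect 4 to 5 ms. A pop usually means leftover salt, so wash the remaining cells again.

Immediately add medium, recover overnight in 10 mL with methane, then pellet and plate on selective agar. Include no-DNA and antibiotic-free controls, allow one to two weeks under methane, and confirm colonies by PCR.

If two attempts fail, try conjugation from E. coli S17-1, which is often more reliable but needs an oriT on the vector. Your strain may also be cutting the DNA, and E. coli's methylation can make that better or worse, so compare equal amounts of plasmid from TOP10 (Dam and Dcm methylation), BL21 (Dam only) and JM110 (neither).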